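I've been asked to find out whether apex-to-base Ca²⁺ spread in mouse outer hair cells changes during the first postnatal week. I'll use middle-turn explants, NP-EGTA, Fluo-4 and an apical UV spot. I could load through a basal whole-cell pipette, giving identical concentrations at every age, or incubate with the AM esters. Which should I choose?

Identical treatment sounds safe, but if the treatment alters what I measure, no group shows the natural value. I remember that bafilomycin, added to measure cellular recycling, itself raises one of that pathway's starting signals, even in controls.

My cage is a chelator. A pipette would keep topping it up, probably draining Ca²⁺ near the base, and spread in that direction can slow threefold. It would also wash out native buffers, so a real developmental difference might vanish.

I'll choose esters and leave the cells unpatched, accepting unknown concentrations. That means 20 µM of each in DMEM with 250 µM sulfinpyrazone, 40 minutes at 37°C, three L-15 rinses and immediate imaging. I'll load the ages side by side and compare responses of similar amplitude.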